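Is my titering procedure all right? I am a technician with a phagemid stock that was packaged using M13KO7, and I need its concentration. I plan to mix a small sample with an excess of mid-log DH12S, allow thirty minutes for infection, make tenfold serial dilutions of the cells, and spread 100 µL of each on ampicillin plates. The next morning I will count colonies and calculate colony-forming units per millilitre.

Yes. Dilution is a concern when helper-infected cells must go on to make particles. There it can erase the ssDNA yield, although labs report differing outcomes and anyone scaling up should compare diluted and undiluted cultures first.

Your readout is resistant colonies. Each cell only has to keep the phagemid and grow, without producing any particles. Make your dilutions as planned, include an uninfected control, and choose plates with 30–300 colonies. Multiply the count by the dilution factor and by the infection volume over the plated volume, then divide by the millilitres of stock added.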